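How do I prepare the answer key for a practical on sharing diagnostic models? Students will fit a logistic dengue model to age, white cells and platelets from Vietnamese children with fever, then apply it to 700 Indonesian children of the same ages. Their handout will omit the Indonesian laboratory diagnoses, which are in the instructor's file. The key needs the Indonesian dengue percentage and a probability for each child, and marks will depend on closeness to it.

Take the key's percentage from the confirmed diagnoses of all 700 children, and release it before students calculate final probabilities. A key built by expectation-maximisation could penalise good work, since that method typically inflates prevalence by around a fifth in such transfers, turning a true 30% into about 36%. Confusion-matrix inversion runs slightly higher still and can leave the 0–100% range. Averaged predictions are less biased overall but unreliable for a single site. Mark any such estimates on their working.

For the probabilities, multiply each child's predicted odds, p/(1 − p), by [π/(1 − π)]/[t/(1 − t)], where π is the confirmed Indonesian prevalence and t is the training prevalence. Convert back with odds/(1 + odds).

Expect this to improve fit in about seven transfers out of ten, so run the comparison before printing the key. Calculate cross-validated deviance (−2 × log-likelihood) for both versions, leaving the held-out children out of π, and draw their calibration plots. Put the adjusted probabilities in the key if their deviance is lower, and otherwise use the originals.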